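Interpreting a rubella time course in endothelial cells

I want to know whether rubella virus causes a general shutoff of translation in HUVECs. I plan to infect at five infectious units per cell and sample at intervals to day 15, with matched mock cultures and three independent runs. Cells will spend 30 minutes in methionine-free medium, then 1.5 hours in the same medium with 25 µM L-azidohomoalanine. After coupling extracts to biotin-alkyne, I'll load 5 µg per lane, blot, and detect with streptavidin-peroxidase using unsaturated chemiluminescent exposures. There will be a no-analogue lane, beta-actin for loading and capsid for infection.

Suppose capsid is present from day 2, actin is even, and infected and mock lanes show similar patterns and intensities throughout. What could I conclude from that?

The first question is whether azidohomoalanine labelling could miss a fall in synthesis. A general shutoff would reduce incorporation severalfold across many bands, so hiding it would require saturated detection or a signal dominated by background. Your unsaturated exposures address the first, and the no-analogue lane reveals the second, including endogenous biotinylated proteins. Provided the labelled lanes clearly exceed that lane, sensitivity is adequate.

Infected and mock cultures might also differ in methionine pools or analogue uptake, so labelling efficiency needn't cancel exactly. However, both are depleted beforehand, and infection would have to boost labelling by just enough to offset a shutoff at every time point. That is implausible. Equal protein loading is appropriate, since you are comparing new synthesis against a largely pre-existing protein pool.

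Finally, a capsid blot doesn't show what fraction of cells is infected, and uninfected neighbours could dilute an effect. Five infectious units per cell nominally infects over 99%, and even if HUVECs are less susceptible than the titration cells, there are 15 days for spread. Masking a strong shutoff would require most cells to stay uninfected throughout, which is unlikely. Staining a parallel coverslip would document this.

You could conclude that rubella causes no substantial general shutoff of host translation in HUVECs at the sampled times through day 15, despite ongoing infection. The preserved band pattern supports this, because viral products replacing host synthesis would change it. Modest reductions, brief dips between samples and effects on individual proteins would remain possible.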